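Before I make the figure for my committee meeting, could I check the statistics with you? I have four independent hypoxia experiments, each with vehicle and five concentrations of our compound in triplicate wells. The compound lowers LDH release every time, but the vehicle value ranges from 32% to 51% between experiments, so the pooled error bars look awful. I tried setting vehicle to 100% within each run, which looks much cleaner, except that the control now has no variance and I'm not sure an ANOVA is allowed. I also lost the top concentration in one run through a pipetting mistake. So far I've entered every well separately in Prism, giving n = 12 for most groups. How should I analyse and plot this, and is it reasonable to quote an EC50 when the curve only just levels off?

Analyse the values without setting vehicle to 100%, using experiment as a blocking factor. Average the triplicates first: your n is 4 (3 at the top concentration), because wells aren't independent replicates.

- In Prism, enter one row per experiment and one column per treatment. Choose repeated measures one-way analysis with a mixed-effects model, which handles the missing value, then Dunnett's comparisons against vehicle.
- If the compound removes a similar proportion of release each time, as your cleaner normalised data suggest, analyse the logs and report ratios with 95% confidence intervals. You're right to avoid an ordinary ANOVA against a control fixed at 100%.
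- Plot each experiment as its own coloured line, so the consistent fall is visible. Add a second panel showing percent of vehicle, with individual points, mean and SD, and state which data you tested.

An EC50 is reasonable if you call it approximate. Fit each normalised run with the top fixed at 100%, then report the geometric mean EC50 and its confidence interval. Don't force the bottom to zero, since protection may be partial, and flag the incomplete run if it won't fit. If the plateau is poorly defined, quote the reduction at a stated concentration instead, and add two higher concentrations next time, solubility permitting.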